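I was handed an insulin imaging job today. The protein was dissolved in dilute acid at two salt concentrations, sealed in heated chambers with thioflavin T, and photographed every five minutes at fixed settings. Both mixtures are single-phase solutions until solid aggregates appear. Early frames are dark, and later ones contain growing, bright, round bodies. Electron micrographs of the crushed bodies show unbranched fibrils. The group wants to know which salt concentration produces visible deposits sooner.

Round objects stained with thioflavin T make me stop and ask what was there before the fibrils. If these were liquid condensates, they could glow while fresh and then look no different as amyloid accumulated. I would have to take a half-time from bulk fluorescence and confirm fibrils by electron microscopy.

But this insulin stays in one phase until it aggregates. There is no dense liquid to light up the dye beforehand, which fits the dark early frames, and the bodies are already known to contain fibrils. Their appearance is the event I have been asked to time, so ordinary image scoring will do.

I will subtract the background, set one intensity threshold from the early frames, and apply it with the same minimum object size to every movie. For each chamber, I will note the first frame containing a deposit that persists and grows. Then I will compare those times between salts, treating chambers as replicates. I will report them as times to first visible deposit, with five-minute resolution.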